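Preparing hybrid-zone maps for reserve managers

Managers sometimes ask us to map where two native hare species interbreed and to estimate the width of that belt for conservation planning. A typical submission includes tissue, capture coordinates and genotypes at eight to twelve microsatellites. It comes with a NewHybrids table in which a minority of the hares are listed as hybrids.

Establish that the belt exists before measuring it. Coincidentally equal allele lengths can make about a tenth of pure animals appear hybrid on such panels, although that estimate is tentative.

1. Obtain pure references from near and far, because allele frequencies vary geographically.
2. Simulate parentals, F1s, F2s and backcrosses, and classify them with the submission's settings. Multiply the fraction of parentals called hybrid by the number of hares. This is the key check, since a count within the uncertainty of that product could be entirely error.
3. Compare individuals in Structure at K = 2. Mark NewHybrids-only calls unresolved, because Structure also misses hybrids.
4. Repeat on subsets, with and without references. Distrust changing calls, because a hare's ancestry cannot change.
5. Type candidates and references at thousands of SNPs, where chance matches average out. Recent hybrids should be admixed and intermediate on the principal component dividing the species.
6. Estimate width only after confirmation, because errors alone can draw a convincing belt. Otherwise, supply a range-overlap map with candidates labeled putative.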